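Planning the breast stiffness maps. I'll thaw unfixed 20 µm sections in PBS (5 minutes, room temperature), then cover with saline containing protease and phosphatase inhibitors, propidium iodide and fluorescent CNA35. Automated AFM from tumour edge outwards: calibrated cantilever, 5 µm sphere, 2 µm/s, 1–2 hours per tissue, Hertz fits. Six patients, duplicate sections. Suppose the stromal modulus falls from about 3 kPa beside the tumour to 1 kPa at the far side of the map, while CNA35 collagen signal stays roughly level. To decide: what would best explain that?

Scanning outwards means that the far positions are also the last measured, so softening after thawing could in principle look like a spatial gradient. It would have to remove two thirds of the modulus within 1–2 hours. That is implausible here, because stromal stiffness rests mainly on fibrillar collagen, which is stable for far longer at room temperature, especially with protease inhibitors present. A 20 µm section should also finish most of its swelling within minutes. Any remaining drift should be small beside a threefold fall.

Level CNA35 signal argues against a large difference in the amount of collagen, but says little about how the fibres are linked or arranged. Cross-linking, bundling and straightening can all raise the modulus without adding collagen.

If the pattern recurs across the duplicates and six patients, the best explanation is a real stiffness gradient from matrix remodelling beside the tumour, probably through greater collagen cross-linking or altered fibre organisation. These measurements alone would not separate those two mechanisms.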